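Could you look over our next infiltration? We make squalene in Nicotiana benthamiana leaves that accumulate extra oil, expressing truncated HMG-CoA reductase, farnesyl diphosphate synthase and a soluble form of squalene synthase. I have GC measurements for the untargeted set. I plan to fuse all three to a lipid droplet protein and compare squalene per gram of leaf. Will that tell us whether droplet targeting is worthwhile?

That comparison could make you reject targeting even when one fusion works well. Anchored proteins appear to compete for droplet surface, and a triple fusion treatment also confounds crowding with enzyme damage.

Rank the substrates first by solvation free energy in triacylglycerol minus that in water, corrected for ionization at cytosolic pH. Start with the most negative. That probably points to squalene synthase, although its substrate is charged and the gain may be modest.

Infiltrate four full pathways, with at most one enzyme anchored in each. Use the untargeted set, squalene synthase facing the cytosol, squalene synthase facing inward, and the reductase facing the cytosol. The inward version may lose access to its substrate. If you have only one anchor, try each enzyme singly.

Confirm localization by microscopy. In gentle lysates, proteinase K should digest outward cargo and spare inward cargo.

Then combine only helpful fusions, blotting each alone and together. Results differ among labs, and co-anchoring in leaves need not cost yield, so test each combination beside your best single fusion.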